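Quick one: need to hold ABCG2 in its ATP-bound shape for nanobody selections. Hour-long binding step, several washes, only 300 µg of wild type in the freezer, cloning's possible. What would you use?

I'd clone E211Q and keep Mg-ATP in every solution. It binds ATP but barely hydrolyses it, and it favours the closed, ATP-bound shape. Save your wild type for validating hits.

1. Add a biotinylation tag while cloning, and reconstitute into nanodiscs if you can.

2. Preincubate with 5 mM neutralised ATP and 5 to 10 mM magnesium chloride for 15 minutes at room temperature. Check closure by negative stain before committing the library.

3. Keep the same Mg-ATP in the binding step and every wash. Depending on the transporter, E-to-Q mutants stay closed for seconds to many minutes, and need free ATP to close again. Brief openings are fine for selection if most molecules are closed at any moment. Start with 50 to 100 nM target and reduce it in later rounds.

4. Preclear against beads and empty discs, then deplete against apo protein from round two.

5. Screen hits with and without ATP, and confirm them on wild type.

If you can't spare the few weeks, trap wild type with 5 mM Mg-ATP and 1 mM freshly boiled orthovanadate for 15 minutes at 37 °C, keep both present throughout, and confirm that the ATPase is inhibited. Check closure here too, since vanadate leaves some transporters mostly open. Your 300 µg should cover a small-volume selection, though this state mimics hydrolysis and may differ slightly. I'd avoid AMP-PNP, which may not close it reliably, and plain ATP, which lets wild type keep cycling. Don't capture with the 5D3 antibody, since it favours the inward-facing state.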